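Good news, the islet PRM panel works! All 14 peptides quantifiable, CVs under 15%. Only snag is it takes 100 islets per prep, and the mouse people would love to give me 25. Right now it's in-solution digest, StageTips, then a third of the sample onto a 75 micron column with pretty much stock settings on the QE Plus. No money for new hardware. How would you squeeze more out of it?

Fourfold looks achievable, and most of it is sitting in the two thirds you don't inject. I would work in this order.

1. Inject 80 to 90% of the sample. Resuspend in about 6 µL and load 5, after checking that the autosampler can draw it reliably. That gains 2.5-fold, leaving only about 1.6-fold to find, although you lose the chance to reinject.

2. Give the ions more time. If weak peptides are hitting maximum fill, try 35,000 resolution with 110 ms, or 70,000 with 240 ms, and an AGC target of 2e5 or higher. Schedule windows of about two minutes to keep eight to ten points across each peak.

3. Tune collision energy for each peptide. Using standards, raise direct CE (rather than NCE) from the minimum of 10 in steps of two until signal falls, and choose by the absolute area of your quantifier ions. Short, doubly charged peptides ending in Arg near m/z 400 to 460 fragment easily and usually do best at 10 to 12, about half what the stock NCE 27 delivers. If signal only declines, keep 10. Use the same value for light and heavy.

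4. Shrink the prep, because surface losses matter more at 25 islets. Wash away serum or BSA, then lyse and digest in 10 to 20 µL in one low-bind tube. Avoid drying completely, and resuspend with about 0.015% dodecyl maltoside to limit adsorption.

5. Check StageTip recovery by spiking standards before and after cleanup. If losses exceed about 30%, use a smaller bed, or load a compatible digest straight onto a trap column if you have one. SP3 is the better option if your lysis needs SDS.

6. If you are still short, reduce flow to 150 to 200 nL/min, provided the spray stays stable.

Try the instrument changes on existing digest diluted to the equivalent of 25 islets, which costs no mice. Then run five real 25-islet preps against your 100-islet method from the same pool, since dilution won't reveal handling losses. Pick similarly sized islets and normalise to a few stable reference proteins, as size variation will count for more. If one or two peptides still fail, ask for 40.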